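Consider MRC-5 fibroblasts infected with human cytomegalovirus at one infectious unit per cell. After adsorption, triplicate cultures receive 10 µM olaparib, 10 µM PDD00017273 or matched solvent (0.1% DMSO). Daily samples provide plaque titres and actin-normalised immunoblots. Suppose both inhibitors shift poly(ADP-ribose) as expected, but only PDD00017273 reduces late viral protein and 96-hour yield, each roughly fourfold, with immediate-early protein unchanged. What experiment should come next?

Olaparib blocks poly(ADP-ribose) synthesis by PARP1 and PARP2, whereas PDD00017273 blocks its removal by PARG. The virus therefore seems to tolerate losing the polymer but suffer when it persists, at a step after immediate-early expression. An off-target drug effect could look similar, but the explanations make different predictions. If accumulated polymer is responsible, preventing its synthesis should restore growth, while an unrelated effect should remain. Olaparib suits this test because it leaves yield unchanged on its own.

The next experiment is a rescue. Compare solvent, each inhibitor and both together, measuring polymer, cell viability, late protein and 96-hour titre, and ask whether olaparib reverses the fourfold loss.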